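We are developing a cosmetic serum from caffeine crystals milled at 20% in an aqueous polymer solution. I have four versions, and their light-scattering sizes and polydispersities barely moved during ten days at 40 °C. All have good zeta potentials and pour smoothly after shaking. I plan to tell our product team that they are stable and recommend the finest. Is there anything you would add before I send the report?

Put undiluted, redispersed samples under a microscope before calling any version stable. Caffeine dissolves appreciably in water, so fine particles can feed large needles that settle or escape the light-scattering sample. Zeta potential and smooth pouring cannot exclude this. Your finest version may be the most vulnerable, particularly when warm.

Inspect fresh preparations and stored samples at 200× and 500×, without letting the slides dry. Reject any version containing needles longer than 2 µm, and choose among the rest. Until then, report only that mean size changed little and crystal growth was not assessed.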